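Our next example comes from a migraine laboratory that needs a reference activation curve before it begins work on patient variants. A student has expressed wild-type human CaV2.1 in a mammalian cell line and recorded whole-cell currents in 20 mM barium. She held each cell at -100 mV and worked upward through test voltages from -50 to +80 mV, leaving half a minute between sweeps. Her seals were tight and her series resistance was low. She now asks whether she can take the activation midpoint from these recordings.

She should fit the data she has, converting peaks to conductances and reading the midpoint from a Boltzmann curve. An ascending series does mislead when barium current dwindles with each pulse despite long rests, as happens with Trichoplax CaV2. For that channel, you would precede every step with 50 ms at -200 mV. But look at what she expressed. Human CaV2.1 lacks this unusual behavior, and the prepulse makes no difference to it in barium or calcium. Her ordinary steps are the right measurement.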